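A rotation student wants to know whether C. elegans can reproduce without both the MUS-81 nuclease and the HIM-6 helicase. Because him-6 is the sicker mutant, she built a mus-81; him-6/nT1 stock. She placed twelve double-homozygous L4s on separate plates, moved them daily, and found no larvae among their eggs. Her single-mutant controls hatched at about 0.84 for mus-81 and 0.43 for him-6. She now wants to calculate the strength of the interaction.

All twelve animals had mothers carrying nT1. That matters because a parental balancer can affect apparent viability even after it has segregated away. The procedure follows from what her count can distinguish.

1. Define the measurement. Viability is V = eggs hatched / eggs laid. Her V describes a genotype obtained through one particular stock.

2. Consider replication. More eggs reduce sampling error, but every mother shares the same history. No sample size can separate that history from the genotype, so the route itself must change.

3. Balance the other locus. Since mus-81 is on chromosome I, build mus-81/hT2; him-6 with GFP-marked hT2. Outcross the mutations at least four times beforehand and freeze the stock early, because him-6 destabilizes the genome.

4. Fix the generation. Pick non-green L4s from green mothers and measure V from their eggs. Later generations fluctuate, so leave them out.

5. Derive the expectation. If the mutations act independently, the chances of surviving each multiply, giving 0.84 × 0.43 ≈ 0.36. Expect roughly 0.15–0.20 through hT2, about half that prediction. This indicates a synthetic reduction, whereas her zero would have implied complete lethality.

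6. Test what lethality predicts. A completely lethal combination cannot sustain a line. Try propagating unbalanced double homozygotes for several generations, and genotype the survivors.

7. Test the alternative explanation. A background suppressor could permit survival, so repeat with a second allele.

8. Report both routes by name, favoring the one supported by propagation and the second allele. For this genotype, that is hT2. Until a second route is tested, any zero should be attributed only to homozygotes from the named stock, noting that its balancer may contribute.

The cause of the difference is unknown, direct comparisons are scarce, and genetic background is not fully excluded. This reasoning does not establish that hT2 is always neutral or that nT1 distorts every genotype.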